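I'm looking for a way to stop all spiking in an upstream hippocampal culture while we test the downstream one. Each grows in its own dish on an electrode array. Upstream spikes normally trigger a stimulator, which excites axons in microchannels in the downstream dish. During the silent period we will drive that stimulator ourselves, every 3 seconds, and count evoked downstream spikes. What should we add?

You want to disable a source and keep its output pathway usable. That can go wrong if the inhibitor can both act on the pathway and get to it. Where two cultures are joined by fluid-filled microchannels, upstream tetrodotoxin (TTX) suppresses most responses to channel stimulation, probably because some reaches the stimulated axons.

That requires a liquid route, and your cultures sit in separate dishes linked only by electronics. Nothing added upstream can seep to the axons you stimulate.

Use ordinary bath TTX at 1 µM in the upstream dish. It suits your aim of stopping all spikes, including those that need no synaptic drive. Record a baseline, add it, allow about 20 minutes for settling, and run your pulses once the upstream electrodes are quiet.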